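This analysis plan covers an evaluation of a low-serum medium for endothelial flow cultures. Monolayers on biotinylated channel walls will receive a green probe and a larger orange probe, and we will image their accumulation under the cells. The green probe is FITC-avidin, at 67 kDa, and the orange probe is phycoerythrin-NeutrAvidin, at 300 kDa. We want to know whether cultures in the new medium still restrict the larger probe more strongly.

We will rank the probes by size and expect avidin to cross faster. That reasoning fails when probes take different paths, as with polymer-coated streptavidin quantum dots, which appear to cross cell bodies and can outpace smaller proteins. Both probes here are proteins that pass at junctions, so the ordinary comparison is appropriate.

Cell-free channels will establish that fluorescence is linear and binding capacity is ample. Each probe will then be perfused at 0.1 µM in 1% albumin. We will record luminal intensity I₀ and measure bound intensity I in the same segment after brief flushes, at two-minute intervals for twenty minutes. The fitted slope gives P = (dI/dt)(V/A)/I₀, where V/A = ab/[2(a+b)] for width a and height b.

For each medium, we will report both permeabilities and the ratio of avidin to the larger conjugate. A ratio well above one will indicate size selectivity. Rising permeabilities with a falling ratio will be read as loosened junctions. A final exposure to 10 nM platelet-activating factor will display the leak sites.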